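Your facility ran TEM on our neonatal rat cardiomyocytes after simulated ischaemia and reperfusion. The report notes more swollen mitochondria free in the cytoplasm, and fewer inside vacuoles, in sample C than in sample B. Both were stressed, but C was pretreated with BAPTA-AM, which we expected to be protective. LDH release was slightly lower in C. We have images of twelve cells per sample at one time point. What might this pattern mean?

The likeliest reading is that BAPTA-AM reduced the capture of damaged mitochondria by autophagosomes, leaving more of them free in the cytoplasm. Autophagosome formation is sensitive to calcium chelation, and BAPTA also has calcium-independent effects. Even a routine 10 µM can suppress general autophagy in some cells, so the pattern need not mean that mitophagy specifically requires calcium. Reduced capture is compatible with slightly lower LDH, which reports plasma membrane rupture: cells could be modestly protected while clearing mitochondria less well. A block only at lysosomal degradation fits less well, because it should leave more mitochondria inside vacuoles.

There are two other reasonable explanations. BAPTA-AM may have added to the mitochondrial injury, or it may have kept alive badly damaged cells that detached from B and were never sectioned. Faster clearance could also reduce the number of vacuoles, but would not readily explain the extra swollen mitochondria.

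Twelve cells from one preparation per condition make this a lead to follow up. I'd first have the existing images scored blind, recording the fraction of mitochondria that are swollen and the fraction enclosed, per cell. Separate double-membraned autophagosomes from single-membraned autolysosomes where possible, and check that both samples were fixed equally promptly, since delay itself causes swelling.

The most useful next experiment is a flux measurement. Compare vehicle and BAPTA-AM in stressed and unstressed cells, each with and without 100 nM bafilomycin A1 for the final two hours, at early and later reperfusion times such as 2 and 6 hours. Blot for LC3-II and score LC3 colocalisation with mitochondria, or use mt-Keima in live cells. A smaller LC3-II rise with bafilomycin in the BAPTA group would indicate reduced general flux, and less colocalisation would support reduced capture. Include a half and a quarter of your dose, since the threshold in cardiomyocytes is uncertain, and use one that keeps flux close to vehicle for any claim specific to mitophagy. Loss of TMRM signal or swelling with BAPTA alone would suggest direct toxicity, in which case lower the dose. Counting attached cells and normalising LDH to total releasable LDH will help assess selective survival.

Use at least three independent isolations, and fix parallel dishes in glutaraldehyde as you go, so that you can choose the most informative time point for TEM afterwards.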